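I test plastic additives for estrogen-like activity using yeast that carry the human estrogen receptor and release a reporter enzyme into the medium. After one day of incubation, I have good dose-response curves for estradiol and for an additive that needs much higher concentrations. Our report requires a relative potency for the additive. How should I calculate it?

The customary quotient, EC50(estradiol)/EC50(additive), can depend heavily on when you read the plate. Enzyme accumulates, and a slower agonist may keep gaining apparent potency after the other settles.

Whether this affects your yeast needs checking. Run complete curves at early and late times, with dilutions covering a 100-fold shift. Calculate each compound's early/late EC50 ratio and compare their logarithms across independent cultures. Also compare the onset of reporter mRNA at each compound's one-day EC80. Give one relative potency for that window if the shifts agree, and otherwise give one per incubation time.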